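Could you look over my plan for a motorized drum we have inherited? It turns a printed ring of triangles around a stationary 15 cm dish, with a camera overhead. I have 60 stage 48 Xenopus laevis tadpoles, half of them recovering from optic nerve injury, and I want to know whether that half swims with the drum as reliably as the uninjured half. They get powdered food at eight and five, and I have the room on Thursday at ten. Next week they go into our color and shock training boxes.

The usual approach is to leave husbandry alone and take animals straight from breakfast to the drum. Its flaw is that full tadpoles often sit still, and however the pattern is presented, you can read a direction only from a swimmer. Your observed following fraction is the fraction you can score multiplied by the fraction of those that follow. Losing half the animals to inactivity halves the result, while excluding them leaves few to compare.

1. End Wednesday's breakfast by ten, 24 hours before testing, by transferring both groups to clean medium. They filter suspended food, so they would go on eating in the old water.
2. Cancel Wednesday's evening feed and Thursday's morning feed.
3. Put three to five tadpoles in the dish without food. Turn the drum at about 18 degrees per second, roughly their swimming pace.
4. At 15 minutes, record each as clockwise, counterclockwise or other, which covers resting, colliding and crossing the center.
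5. Reverse the motor, score again 15 minutes later, and average the two following fractions.
6. Compare the injured group with the uninjured one and, if possible, with blind animals, which will sometimes match the drum by chance. If scores are poor, count motionless tadpoles and look for stray food before adjusting the apparatus.
7. Feed everyone as soon as you finish. A day or two of normal meals before training is a sensible, though untested, allowance.
8. Next week, feed directly before training and keep food in the boxes, because hungry tadpoles fail to learn avoidance.

The 24 hours comes from practical experience with animals reared at 16°C, and the best interval is unknown. Warmer animals may get hungry sooner, so try the schedule on a few spares and confirm that most swim and remain healthy.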